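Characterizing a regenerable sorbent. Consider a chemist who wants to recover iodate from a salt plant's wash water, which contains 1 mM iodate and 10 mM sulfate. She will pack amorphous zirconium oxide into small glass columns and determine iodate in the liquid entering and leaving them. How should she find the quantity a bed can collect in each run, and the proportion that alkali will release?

Both quantities depend on the solution used for loading. Pure 10 mM iodate gives about ten times the capacity available from this water, and up to about a fifth resists alkali. Loadings from such water usually strip completely.

She should therefore saturate fresh beds with the wash water, rinse, and elute exhaustively with 0.1 M NaOH. Uptake is iodate supplied minus that in effluent and rinse; recovery is eluted iodate divided by uptake. Between runs she washes, passes 0.1 M HCl until inlet and outlet pH agree, and rinses. She completes four runs, treats the sometimes poorer first separately, and designs from these measurements.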